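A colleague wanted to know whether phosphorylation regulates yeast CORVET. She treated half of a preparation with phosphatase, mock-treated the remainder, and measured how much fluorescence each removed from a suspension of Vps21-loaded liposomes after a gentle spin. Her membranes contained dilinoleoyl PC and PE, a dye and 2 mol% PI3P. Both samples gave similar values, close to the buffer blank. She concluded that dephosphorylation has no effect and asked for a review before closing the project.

The conclusion is premature, because these membranes would give little tethering even with fully active CORVET. Two baseline readings cannot exclude regulation.

She needs two corrections. PI3P should rise to approximately 10 mol%, and the complete vacuole-mimic background must accompany it, because PC/PE remains inadequate even when PI3P is plentiful. Which additional components matter is unknown, so none should be dropped.

Each 100 nmol of lipid should contain 10 nmol long-chain PI3P, 18 nmol soy PI, 8 nmol ergosterol, and 1 nmol each of diacylglycerol and fluorescent PE. Dilinoleoyl PC, PE, PS and PA supply the remaining 37.6, 18, 4.4 and 2 nmol, respectively.

She should score tethering as 1 − (supernatant signal after spinning / signal beforehand) and establish that mock-treated complex clearly outperforms both buffer and Rab-free samples. Only then is the phosphatase comparison informative. Support for the precise PI3P level is thin, and she can check it with a series reaching at least 10 mol%, setting PC to 47.6 minus the PI3P percentage.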